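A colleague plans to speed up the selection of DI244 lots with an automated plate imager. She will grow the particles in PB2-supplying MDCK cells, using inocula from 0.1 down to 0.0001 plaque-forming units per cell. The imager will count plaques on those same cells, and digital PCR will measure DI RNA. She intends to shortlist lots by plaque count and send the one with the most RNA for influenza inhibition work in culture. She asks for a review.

Better instruments will make these measurements more precise, but neither ranks antiviral potency. Lots produced at 0.0001 give normal plaque counts while suppressing over tenfold less than lots produced at 0.01. The PCR will reveal their low DI RNA, but it fails at the other end of her range: production at 0.1 gives RNA levels similar to 0.01 and weaker suppression. Her rule could therefore send out an inferior lot.

She should use the imager to read an interference assay. Harvest each culture at its plaque titer peak, and add 125 μL per million non-complementing MDCK cells, with replicate wells and a medium-only control. Add standard virus at multiplicity 0.01, resisting any urge to boost the signal with a challenge of 10, which conceals lot differences. After 24 hours, titrate the supernatants on non-complementing cells and let the imager count those plaques.

I recommend making 0.01 her default production multiplicity and sending the lot that reduces standard virus most relative to the control.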